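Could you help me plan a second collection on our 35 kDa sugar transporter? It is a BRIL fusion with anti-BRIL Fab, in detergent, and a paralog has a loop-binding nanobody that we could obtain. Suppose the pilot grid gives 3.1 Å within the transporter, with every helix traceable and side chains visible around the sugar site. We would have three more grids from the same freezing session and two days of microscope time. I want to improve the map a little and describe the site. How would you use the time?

The usual course is to collect more of the same BRIL particles, and its weakness is that a good reconstruction of BRIL does not guarantee a good reconstruction of the protein attached to it. Human MTCH2 behaves that way, with a well-defined fusion partner and target density too poor to interpret. For a protein in that state, the next move is to borrow a relative's nanobody-binding loop and bulk up the nanobody with NabFab and an anti-Fab nanobody.

Your pilot would put you in a different position. The 3.1 Å belongs to the transporter, and you can see its side chains. That means the fusion is holding firmly enough and the transporter is itself steady enough. The paralog's nanobody has no problem to solve here, and a graft would cost you a native loop and three binder preparations.

Load the remaining grids and use both days at the pilot's settings. Merge the new particles with the old, run your normal refinement, and model the sugar site from the combined BRIL dataset.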